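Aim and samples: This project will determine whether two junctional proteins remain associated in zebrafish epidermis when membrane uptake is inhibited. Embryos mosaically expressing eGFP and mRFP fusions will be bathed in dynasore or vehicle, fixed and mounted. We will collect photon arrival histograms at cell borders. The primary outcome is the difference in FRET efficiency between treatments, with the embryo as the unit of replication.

**Qualification.** Dynasore fluorescence can persist after fixation and resemble strong FRET. Its behaviour in embryos is uncertain, so testing will precede data collection. Embryo-free mounts, uninjected embryos and donor-only embryos will undergo full processing with drug or vehicle. Both channels will be inspected without background subtraction, using final settings and storage times.

**Acceptance.** We will estimate f as drug-dependent counts in uninjected epidermis divided by total counts in expressing epidermis. Predicted shortening, f × (τcell − τdrug), must be well below the anticipated biological shift, including in dim cells. Treatment-matched references will not count as a correction, because mosaic expression and donor quenching both alter f.

**Contingency.** Failure will trigger replacement with dominant-negative dynamin or another inhibitor qualified identically. Samples dominated by drug emission will be reported as unmeasurable.

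**Estimation.** Efficiency will be 1 − τDA/τD, comparing double-labelled embryos with donor-only siblings mounted alongside them. Uptake inhibition will be verified separately.

**Corroboration.** Acceptor anisotropy under polarised donor excitation should decrease with lifetime. Opposing changes will be classed as probable artefacts.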